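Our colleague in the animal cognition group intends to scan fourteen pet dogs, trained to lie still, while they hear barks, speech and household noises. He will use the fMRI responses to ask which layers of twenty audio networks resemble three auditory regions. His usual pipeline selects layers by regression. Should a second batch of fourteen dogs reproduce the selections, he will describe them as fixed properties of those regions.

A second batch tests sampling noise, but repeats whatever the metric contributes. For human auditory fMRI, group-averaged layer selections reproduce closely under both regression and representational similarity analysis (RSA), while agreeing only weakly between them. The gap's size in dogs isn't established, so his own scans should supply the check.

He should analyse every dog twice. With cross-validated ridge regression, each voxel takes the layer explaining the most noise-corrected variance, and each region takes the median. With RSA, he should z-score units and voxels, form dissimilarities as one minus Pearson correlation for all sound pairs, and take the layer with the highest Spearman correlation to the region. Both become depths from 0 to 1, averaged across dogs.

Correlating the batches over all network-region pairs gives each metric's reliability. Correlating the metrics gives their agreement. If agreement is well below both reliabilities, the selections partly reflect the pipeline.

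He should drop "fixed properties", test regional differences within network under each metric, and write up the ordering that holds both times.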